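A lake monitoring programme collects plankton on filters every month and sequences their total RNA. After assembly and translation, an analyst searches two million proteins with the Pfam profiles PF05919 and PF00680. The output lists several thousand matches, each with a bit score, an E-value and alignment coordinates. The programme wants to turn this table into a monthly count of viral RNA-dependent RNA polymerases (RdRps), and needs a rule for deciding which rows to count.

The rule follows from how a score is produced. A profile M learns residue probabilities from an alignment. For a protein x, its bit score is approximately

S = log2[P(x | M) / P(x | background)].

A high score therefore says that x resembles the training sequences more than it resembles random protein. The training alignments for these two profiles have included reverse transcriptases (RTs) or their relatives alongside RdRps. Plankton transcribe RT genes from introns and retroelements, so both families can score highly. No cutoff on S can be trusted to separate them.

The question requires RT as the alternative hypothesis. Given one model for each family, subtracting the scores cancels the background:

Δ = S(RdRp) − S(RT) ≈ log2[P(x | RdRp) / P(x | RT)].

To obtain these models, infer a tree from each source alignment, identify the two groups through members of established function, and build a profile from each. Score every match against both and keep those with Δ above zero. Small differences are unreliable, so run withheld RTs and RdRps through the procedure to set an unresolved zone. If the alignment has no RT group, omit the split but retain the checks below.

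Two models cannot represent every RT. Therefore, also exclude proteins with a strong RT BLAST match or an RT-like PalmScan core.

Beating the RT model does not prove that a protein is an RdRp, so require at least two of these heuristic, correlated signs:

- PalmScan finds an RdRp core.
- Foldseek scores the predicted structure above 100 bits against an RdRp.
- BLASTP exceeds 50 bits against a known RdRp.
- An RdRp HMMER domain score exceeds 50.
- The branch length to the nearest known RNA virus is below 1.5, in a tree that also contains RTs.

Count the survivors and report each step's losses. The derivation cannot predict the RT share, which must be measured in these samples.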